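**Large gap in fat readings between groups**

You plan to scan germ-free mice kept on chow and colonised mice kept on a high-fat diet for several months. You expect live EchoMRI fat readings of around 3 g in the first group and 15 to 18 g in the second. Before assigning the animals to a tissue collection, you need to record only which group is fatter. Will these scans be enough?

**Action:** Set the gap between the groups against the weight of a full germ-free caecum, which is about 3 g. Your expected gap is at least 12 g. Even if the scanner counted the entire caecum as fat, it could neither create nor reverse a difference that large. Any such error would also inflate the germ-free value, which is already the lower one.

**Background:** The caecum matters when germ-free and colonised mice read close together, or when you want to claim that their fat mass is similar. In young adult male C57BL/6J mice on chow, germ-free fat readings lose a variable share, up to half, once the animal is dead and the caecum removed. Close comparisons therefore call for fat depots weighed by a blinded dissector. Your task is just to rank two groups that lie far apart.

**Resolution:** Run the routine calibration and scan the mice alive. No dissection or carcass rescan is needed for this question. With a gap of 10 g or more, accept the ranking and record the higher-reading group as fatter.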